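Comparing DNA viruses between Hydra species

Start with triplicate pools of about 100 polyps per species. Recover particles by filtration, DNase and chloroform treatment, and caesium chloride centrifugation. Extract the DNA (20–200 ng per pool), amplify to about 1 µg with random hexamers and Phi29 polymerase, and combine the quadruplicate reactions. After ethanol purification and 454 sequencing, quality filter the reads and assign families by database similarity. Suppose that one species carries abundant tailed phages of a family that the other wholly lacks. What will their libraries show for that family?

The first thing I would weigh is stray DNA, since random hexamers and Phi29 will copy whatever is present, and reagents can contain phage sequences. Shared reagents don't guarantee that this cancels, because a 20 ng extract would carry proportionally ten times the background of a 200 ng one. However, reagent contamination is typically in the femtogram to picogram range. Even a picogram in each of four reactions is only about 0.02% of your smallest input, and you are amplifying just 5- to 50-fold. To imitate an abundant family, you would need something approaching nanograms of that particular phage DNA, which would mean gross carry-over.

Amplification bias also needn't cancel. Phi29 favours small circular single-stranded genomes, so if one species carries more of those, its tailed phages will get a smaller share of the reads. Combining quadruplicates smooths random variation but leaves this preference intact. It could shift percentages severalfold, but is unlikely to erase an abundant family at this modest amplification. Tailed phages also generally survive filtration, chloroform and caesium chloride well.

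Finally, tailed phage families share genes, so similarity searches may assign some reads from other phages to the missing family. Those matches should cluster in a few shared genes, whereas real carriage should give broad coverage, including structural genes. For an abundant family with reasonable database representation, that should blur the zero without removing the contrast.

You should therefore see many reads from that family in all three libraries of the carrier species, and none or only a small scattering in the other. The difference will reflect the real biology, although the read percentage should not be taken as the family's exact share of virus particles.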